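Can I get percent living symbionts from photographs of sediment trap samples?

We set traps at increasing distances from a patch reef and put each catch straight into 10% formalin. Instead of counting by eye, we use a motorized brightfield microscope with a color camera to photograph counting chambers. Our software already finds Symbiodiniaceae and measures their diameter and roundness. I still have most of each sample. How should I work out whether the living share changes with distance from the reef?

Most people would start by having the software call smooth, round cells alive, assuming that preserved material is useless for viability staining. That probably overcounts, because dead symbionts can remain smooth and round. You have a better option. Symbiodiniaceae that were alive on entering 10% formalin reportedly still exclude trypan blue, and those that died beforehand take it up. Your camera can record that difference in the samples you already own.

1. Prepare controls, since the supporting evidence is slim. Fix healthy symbionts, heat-killed symbionts and known mixtures, matching your storage time if possible. Put them through the steps below. They should give golden-brown cells, blue cells and the expected proportions. Use them to adjust homogenization, staining and color thresholds.
2. Note the sample and fixative volumes for every trap.
3. Homogenize for about five seconds in a fume hood. Pour through 120 µm and then 20 µm nylon mesh, and save what passes.
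4. Add 200 µL of 0.4% trypan blue to 300 µL of filtrate, giving 0.16%. Stain for five minutes. Stagger the tubes so that none sits in dye waiting for the microscope.
5. Photograph eight replicate chamber counts with the 20× objective, holding illumination and white balance constant. Select round cells of about 6–12 µm with visible organelles and a prominent pyrenoid or accumulation body. Confirm identities at higher power, and make sure the software detects blue cells too.
6. Calculate brown/(brown + blue). For live density, multiply the chamber's brown cell concentration by the combined dilution from fixative and stain.
7. Compare distances using traps as replicates. A trap without symbionts has zero density and no defined fraction.

Go back to reporting intactness only if the controls won't separate. Your result describes cells at the moment of fixation and does not establish that they could divide. Don't assume it holds for other algae in the traps, other preservatives or long storage.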